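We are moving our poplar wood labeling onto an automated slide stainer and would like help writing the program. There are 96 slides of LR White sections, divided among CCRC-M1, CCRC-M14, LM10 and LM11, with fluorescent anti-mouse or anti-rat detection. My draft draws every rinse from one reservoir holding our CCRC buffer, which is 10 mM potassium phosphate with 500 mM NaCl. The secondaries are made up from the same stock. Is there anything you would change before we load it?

Give the LM slides their own program and a reservoir containing 100 mM NaCl. At 500 mM, LM antibodies may label weakly or erratically, so your wood could appear poorer in xylan than it is while the CCRC slides look perfect.

Make the new buffer with 5.84 g/L NaCl in 10 mM potassium phosphate, pH 7.2. Prime the lines with it and assign it to every LM rinse. Make up the anti-rat secondary in it as well, because the bound primary soaks in that solution for the whole incubation. As a precaution, I would also use it for blocking and primary dilution. Leave the CCRC program alone.

The value comes from informal experience in Arabidopsis and has not been optimized, so run a pilot. Put replicate neighboring sections through both buffers with LM10 and LM11, keeping lots, dilutions, timing and exposure fixed. Add known positive tissue to each, plus no-primary slides to reveal any extra background in lower salt. Then lock and record each antibody's program for the whole batch.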